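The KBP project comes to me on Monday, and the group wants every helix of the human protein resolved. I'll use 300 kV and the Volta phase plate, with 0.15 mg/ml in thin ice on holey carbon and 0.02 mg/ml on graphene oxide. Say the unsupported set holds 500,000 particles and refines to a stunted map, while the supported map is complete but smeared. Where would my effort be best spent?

About a fifth of KBP particles in unsupported ice are intact, even when the map isn't. For me that would mean roughly 100,000 particles, covering angles that graphene oxide lacks, so dropping the set would waste my remedy for the smearing.

I'll reload all 500,000, remove the leading partial classes and run 2D again with more classes. Any sharp average as complete as those on graphene oxide stays, however sparse. I'll then refine both intact sets together, paying the signal cost of a 30–35° tilt only if angles remain uncovered.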